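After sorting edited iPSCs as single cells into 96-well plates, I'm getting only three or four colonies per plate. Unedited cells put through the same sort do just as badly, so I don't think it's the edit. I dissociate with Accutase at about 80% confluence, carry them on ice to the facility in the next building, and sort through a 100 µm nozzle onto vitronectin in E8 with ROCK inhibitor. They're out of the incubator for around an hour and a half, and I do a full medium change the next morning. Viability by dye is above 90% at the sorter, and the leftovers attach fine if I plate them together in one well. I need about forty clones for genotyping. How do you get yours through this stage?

Your cells are probably dying from being alone, since they survive the sort when pooled. I'd change the recovery first:

- Replace ROCK inhibitor with CloneR2 or CEPT, ideally in StemFlex on laminin-521.
- Sort into 100 µl of warm medium, spin at 100 g for a minute, and skip the morning change. Top up on day three, then half-change every other day.
- Harvest at 50 to 60% confluence and keep the trip short, with supplement in the tube.

Trial this with unedited cells beside a hand-diluted plate. If only that plate grows, check drop alignment and lower the sort pressure. At a realistic 20% recovery, three plates will cover you.

As a fallback, seed 500 to 1,000 cells per 10 cm dish and pick isolated colonies, subcloning any with mixed genotypes.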